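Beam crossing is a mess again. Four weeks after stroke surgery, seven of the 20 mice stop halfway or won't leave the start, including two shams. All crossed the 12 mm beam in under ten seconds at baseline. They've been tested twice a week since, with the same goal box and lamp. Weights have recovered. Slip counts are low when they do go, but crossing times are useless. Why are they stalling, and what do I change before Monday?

Most likely they've habituated. With shams stalling too and weights recovered, this looks like lost motivation: after twice-weekly testing, the lamp is no longer unpleasant and the goal box is no longer interesting. Less likely, they've learned to avoid the box because they get picked up on arrival, or a new smell or handler is putting them off.

Tomorrow, try the stallers on a wide beam with their home cage at the end. If they run, it's motivation. If they then balk only at 12 mm, suspect fear or a real deficit. Grooming and sniffing suggest boredom, whereas freezing or stopping just short of the box suggests avoidance, so check for odors and return to the original handler.

For Monday, put home cage nesting material in the goal box, add a treat they've already sampled, and leave them there for 30 seconds after each run. Give all 20 mice two refresher runs on the wide beam, test early in the dark phase, and then drop to three trials once a week. Avoid prodding, which changes both speed and slips.

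Make slips per step your main outcome, and take moving time from video. Record refusals separately at a 60 second cutoff, and note the protocol change, since times won't be comparable with baseline. If several still refuse, use grid walking, which needs no goal.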